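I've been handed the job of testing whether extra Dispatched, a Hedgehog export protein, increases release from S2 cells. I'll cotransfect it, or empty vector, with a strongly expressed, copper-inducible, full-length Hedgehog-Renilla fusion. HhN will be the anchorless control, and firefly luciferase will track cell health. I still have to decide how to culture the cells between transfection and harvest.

I'm testing the capacity of a late step while loading the whole pathway heavily. If raw material runs low upstream, the result will describe the feeding instead. I'm reminded of early-weaned mouse pups, whose apparent response to maternal separation largely disappears when chow replaces recovery gel, possibly because the gel is nutritionally inadequate.

What can't my cells make for themselves? Sterols, and Hedgehog must react with cholesterol to mature. Without enough, precursor sits in the endoplasmic reticulum, out of Dispatched's reach. Release could stay low in both groups, and I might conclude that extra exporter can't overcome the anchor.

I therefore won't rely on serum alone. Cholesterol added to complete medium increases cleavage and secretion of the full-length fusion, while HhN secretion doesn't rise. After transfection, every group will get complete Schneider's with water-dispersible cholesterol, at 4 µL of 250× stock per mL. Five days later, I'll induce for 36 hours in fresh medium with the same supplement and 100 µM copper sulfate, then blot lysates to check processing.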